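An antibody detects a protein only while the part it recognises is exposed and intact. When that part is hidden or changed, abundant material can go undetected.

In fixed brain, astrocytes, a type of support cell, can seem to lack the reporter GFP even as nearby neurons shine. Fixation probably conceals enough sites to push these thinner, dimmer cells below detection, and heating the sections reveals them.

Malaria parasites in mosquito guts can escape the antibody 32F71 altogether after paraformaldehyde treatment, probably through alteration of its site. They are visible in unfixed guts. In each case, changing the preparation recovers what seemed absent.

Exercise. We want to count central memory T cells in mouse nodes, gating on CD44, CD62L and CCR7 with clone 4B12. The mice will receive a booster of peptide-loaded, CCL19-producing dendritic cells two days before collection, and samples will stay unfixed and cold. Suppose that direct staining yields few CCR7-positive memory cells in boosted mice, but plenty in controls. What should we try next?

Solution. A cell's identity here rests on one site, examined after two different histories. If one history covers that site, positive cells slip beneath the gate, as the astrocytes do. The booster's chemokine is the candidate cover, and we might mistakenly report that central memory cells had become effectors.

Occupancy by CCL19 can keep 4B12 off CCR7 that is still at the surface. Since laboratories have had differing results, test that explanation directly. There is no fixative to omit, and even gentle warming would confuse ligand release with receptor recycling. Instead, resuspend an aliquot from each mouse in ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds. Neutralise, wash twice and stain beside a mock-washed partner. Confirm that viability, CD44 and CD62L are preserved, then recount. If masking is responsible, the missing cells should return to the gate.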